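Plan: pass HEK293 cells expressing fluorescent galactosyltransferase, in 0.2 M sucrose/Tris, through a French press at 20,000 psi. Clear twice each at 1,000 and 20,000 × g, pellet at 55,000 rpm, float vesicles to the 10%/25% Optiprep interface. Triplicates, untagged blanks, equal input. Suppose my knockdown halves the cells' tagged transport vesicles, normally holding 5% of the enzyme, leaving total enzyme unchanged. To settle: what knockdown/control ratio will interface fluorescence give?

The ratio will be close to 1, roughly 0.9–1.0, rather than 0.5.

Most galactosyltransferase sits in Golgi cisternae, so the assay depends on these staying large enough to clear. Freeze-thaw fragmentation would be a concern, but the plan has no such step. The damage comes from the French press: 20,000 psi is enough to break bacteria and will shear Golgi into small, resealed vesicles. Many will survive the 20,000 × g spins, pellet at high speed and float alongside genuine transport vesicles.

As a rough illustration, suppose only a fifth of the non-vesicle enzyme reaches the interface, with genuine vesicles fully recovered. Controls give 5 + 19 = 24 units and knockdown gives 2.5 + 19.5 = 22, a ratio of 0.92. More fragmentation pushes it nearer 1. Untagged blanks cannot correct this, because the fragments carry the tag.

Switch to gentle lysis of fresh cells with a ball-bearing homogeniser or needle, and confirm that most tagged enzyme leaves in the clearing pellets before comparing interfaces.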